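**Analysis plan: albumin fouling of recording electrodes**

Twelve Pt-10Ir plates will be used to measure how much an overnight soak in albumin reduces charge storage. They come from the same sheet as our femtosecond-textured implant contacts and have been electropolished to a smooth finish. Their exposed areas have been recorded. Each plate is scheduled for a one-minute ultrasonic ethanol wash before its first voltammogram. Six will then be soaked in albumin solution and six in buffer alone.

The wash will go ahead as scheduled. Sonication becomes a concern when an electrode bears laser-formed pillars, which can fracture unnoticed and take charge storage with them. That is when a CO₂-snow jet is preferable. These electropolished plates share only their alloy with the textured contacts and have no pillars to break.

After washing and rinsing, we will record settled voltammograms, soak the plates and measure again under identical conditions. We will calculate ∫|I|dt over one cycle per geometric area, then compare the percentage change between the albumin and buffer groups.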